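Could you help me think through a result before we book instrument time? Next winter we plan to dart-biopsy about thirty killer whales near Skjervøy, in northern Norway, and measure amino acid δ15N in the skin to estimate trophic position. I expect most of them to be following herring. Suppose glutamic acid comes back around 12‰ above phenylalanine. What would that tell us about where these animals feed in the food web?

Most people would first put glutamic acid (Glu) and phenylalanine (Phe) into the usual equation for trophic position, TP = 1 + (Glu − Phe − 3.4)/7.6. Your gap would give about 2.1, the level of a grazer. That would be no evidence of an unusual diet, because this equation runs about two levels low in Norwegian killer whale skin. Here is what I would do.

1. Ask for proline (Pro) as well, and keep the whole amino acid profile.
2. Use feeding records to pick whales of known diet, ideally herring specialists and frequent mammal-eaters. Each group's expected TP is one plus its diet-weighted mean prey TP, so eating only herring at TP 3 implies 4.
3. Calculate **TP = 1 + (Pro − Phe − 3.1)/4.5**, trying these constants before any others. Expect group means within about half a level of the expectations, which themselves rest on assumed diets. Fish-eaters come out high.
4. Calculate the usual equation alongside it, and compare both with the groups' expected levels and order. Don't skip this, since results differ between labs, and the proline equation can misrank species and even diet groups in killer whale teeth. A match in one group supports only the level.
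5. Propagate the uncertainty in the constants, 3.1 ± 1.7‰ and 4.5 ± 2.2‰. Near TP 4, the standard deviation will be about 1.5 levels.
6. Do not expect TP alone to separate fish-eaters from occasional mammal-eaters. For that, first try clustering the multi-amino-acid profiles, and check the clusters against known diets. Threonine does not track diet in this skin.

Keep all comparisons within skin from this population. If the proline equation misranks your reference groups, set it aside. If it gets only their order right, use it as a relative index. If it gets both level and order right, report it as your TP estimate.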